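A microbiologist who sees Chlamydia stop growing and switch on starvation genes in tryptophan-free medium would reasonably assume that it is starved enough to show any starvation effect. Yet one effect, the loss of the later part of a particular gene's RNA, appears under harsher treatments and is missed in that medium. It probably requires a deeper shortage.

Biochemists can be similarly misled by CORVET, a yeast protein complex that ties membranes together. On artificial vesicles designed for its undemanding cousin HOPS, it can seem dead. With five to ten times more of the lipid PI3P, in a suitable mixture, it works.

The mechanisms differ, but each readout has a threshold, and an input that falls short looks like no input at all. Consider a problem from fly genetics.

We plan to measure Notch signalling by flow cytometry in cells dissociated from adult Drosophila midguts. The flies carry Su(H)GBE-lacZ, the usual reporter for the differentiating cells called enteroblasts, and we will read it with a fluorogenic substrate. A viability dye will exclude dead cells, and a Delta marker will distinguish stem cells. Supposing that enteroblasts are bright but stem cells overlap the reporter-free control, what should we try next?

Success with one target would again be vouching for another. Bright enteroblasts, like the starvation genes or HOPS, show only that the easier test has been passed. Stem cells may supply too little Notch signal to trip this reporter, and would be wrongly filed as inactive. More detector gain is unlikely to help, and stronger stimulation would spoil a measurement of resting activity.

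Try a different reporter. In stained guts, stem cells have low Notch activity that Su(H)GBE-lacZ misses and E(spl)mβ-lacZ reveals, beside a much stronger enteroblast signal. Whether a cytometer can resolve it needs checking. Run mβ flies, reporter-free flies and mβ flies given up to a week of Notch RNAi as adults. Gate stem cells on Delta and compare whole distributions, looking for a small upward shift that the knockdown abolishes.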